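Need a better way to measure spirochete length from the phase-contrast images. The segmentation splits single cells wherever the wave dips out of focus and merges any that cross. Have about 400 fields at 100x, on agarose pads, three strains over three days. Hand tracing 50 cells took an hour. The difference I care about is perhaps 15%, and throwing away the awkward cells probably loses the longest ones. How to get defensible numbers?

I'd hand trace a random sample, awkward cells included, and use that as the result. About 50 cells per strain per day is 450 cells, or nine hours at your pace. If lengths vary by around 30%, that gives a standard error of roughly 3.5% on a strain difference before day-to-day variation, which is reasonable for detecting 15%. Check the spread in your existing 50 first.

Blind the filenames, randomly pick fields across each strain and day, and draw a central counting box with a margin wider than your longest cells where possible. Trace every cell whose uppermost tip falls inside it, following it beyond the box as needed. This gives long and short cells the same chance of selection. Use Fiji's segmented line and ROI Manager, and follow the axis through the middle of the wave, which is quicker and tolerates brief focus gaps. Report it as axial length, and check that wave shape is similar between strains. Decide beforehand how to treat dividing cells, and log unresolvable ones by strain so you can test whether assuming they are long changes the conclusion.

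Calculate a mean for each strain on each day, then analyse the log means with day as a block. Show all three days and report ratios with confidence intervals. Your replication is three, so if the days disagree, more cultures will help more than more cells. Have someone retrace 30 cells to measure tracing error.

If this will become routine, try Omnipose trained on your own corrected masks, or Fiji's Ridge Detection after smoothing away the wave. Both will need checking at crossings, and validating against your manual lengths in each strain, especially the longest cells.

For any new imaging, dilute until cells rarely touch, let the pad dry a little longer, and take a short z-stack. Harvest at matched densities too, because length changes with growth phase.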